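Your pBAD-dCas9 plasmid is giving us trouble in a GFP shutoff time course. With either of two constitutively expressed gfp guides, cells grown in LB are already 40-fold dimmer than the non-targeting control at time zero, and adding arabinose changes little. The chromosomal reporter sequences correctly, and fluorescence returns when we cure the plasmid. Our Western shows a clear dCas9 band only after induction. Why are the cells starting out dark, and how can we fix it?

Your cells are almost certainly making enough dCas9 without arabinose to silence the reporter. pBAD leaks in LB, and with abundant guide and only a few target copies per cell, an amount undetectable by Western can give nearly full repression.

Retransform and keep 0.2 to 0.4% glucose in the plates and all precultures. Overnights can exhaust the glucose, so dilute into fresh glucose medium and allow at least five doublings for GFP to recover. Compare both guides and the non-targeting control with and without glucose, since brightening specific to the targeting guides confirms the leak. For the time course, wash twice and resuspend in warm, glucose-free medium with 0.2% arabinose.

If the cells still start dim, reduce dCas9 with a weaker ribosome binding site, a degradation tag or a single chromosomal copy. Making the guide inducible too gives tighter control, while a mismatched guide is a quick alternative that may sacrifice some final knockdown. Sequence any unusually bright clone before using it, as broken dCas9 looks just like tight regulation until you induce.

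Once they start bright, expect fluorescence per OD to halve only about once per doubling, because stable GFP disappears by dilution. Keep the cultures exponential, and use RT-qPCR if you need the actual speed of shutoff.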